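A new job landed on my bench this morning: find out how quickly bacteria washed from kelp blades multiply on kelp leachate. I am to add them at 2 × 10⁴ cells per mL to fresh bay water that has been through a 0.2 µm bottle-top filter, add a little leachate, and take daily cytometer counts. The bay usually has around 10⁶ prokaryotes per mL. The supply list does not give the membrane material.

Whose growth would I be counting? Fresh coastal filtrate commonly keeps about a tenth of its prokaryotes. That means roughly 10⁵ bay cells per mL, five times my inoculum, and I could easily credit their growth to the kelp bacteria.

My starting estimate is therefore inoculum + f × bay abundance, or 1.2 × 10⁵ per mL with a passage fraction f of 0.1. With an unidentified membrane, I should allow about 0.01-0.23. Polyethersulfone would suggest 0.09-0.15, though only as a first guess.

I will measure f by dividing the filtrate count by the bay-water count, making sure that small, dim cells clear the threshold. Subtracting the filtrate as a blank would hide living cells. They also differ from the bulk community, with more Pelagibacterales and other small taxa.

Because this question needs cleaner medium, I will refilter at 0.1 µm and recount, since a few cells may still pass. Then I will count every flask at the start, calculate ln(Nₜ/N₀)/t, and run uninoculated flasks with leachate to see how much the residents grow.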